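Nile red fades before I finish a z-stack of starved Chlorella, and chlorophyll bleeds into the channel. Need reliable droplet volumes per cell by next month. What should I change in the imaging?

I'd switch to BODIPY 505/515, whose narrow green emission separates much better from chlorophyll. Start at 1 µg/mL for 10 minutes in the dark, adding 5 to 10% DMSO if the wall keeps it out. Excite at 488 nm, collect at 500 to 540 nm, and record chlorophyll above 660 nm. Unstained starved cells will confirm that the green channel is clean.

BODIPY also bleaches, so cut the exposure. Begin below 1% laser power, with fast scanning and no averaging, and focus using transmitted light. With a 60x water or 63x oil objective, use about 100 nm pixels and 0.3 µm steps, covering only the cell depth. Immobilize the cells on a thin agarose pad. Scan one field twice, and if the second stack is over 10% dimmer, reduce the light further or try a spinning disc.

If you must keep Nile red, use the same gentle settings, excite at 488 or 514 nm and collect at 560 to 600 nm.

Segment in 3D with one thresholding method throughout, measuring at least 50 cells from each of three cultures. Axial blur inflates volumes, so calculate round droplets from their widest diameter and check against fluorescent beads of similar size. That calculation also works on sparser stacks if fading persists, although droplets below about 0.5 µm are better counted than sized.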